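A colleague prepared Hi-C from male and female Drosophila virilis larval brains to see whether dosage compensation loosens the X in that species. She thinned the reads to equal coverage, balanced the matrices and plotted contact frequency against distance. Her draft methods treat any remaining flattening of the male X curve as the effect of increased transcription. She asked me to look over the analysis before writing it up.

That attribution needs a pairing control. Female X homologs pair, while the male X lies alone, and thinning reads leaves this difference intact. A lone fibre is apparently more flexible and makes relatively more distant contacts, so its curve can flatten without extra transcription. She should simulate the X with and without homolog tethers, holding chromatin states fixed and letting each version refold, then compare that slope change with hers. The prediction comes from a single model, so she should also check whether inactive regions flatten, as lost pairing would imply.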